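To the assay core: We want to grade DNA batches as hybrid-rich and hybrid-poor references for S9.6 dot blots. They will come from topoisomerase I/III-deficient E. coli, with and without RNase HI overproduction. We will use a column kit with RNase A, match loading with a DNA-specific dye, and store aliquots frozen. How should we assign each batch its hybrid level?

Reply: Unequal loading is the usual concern, but your dye measurement covers that. More troubling is that one signal would be credited to one substance. Anything else the detector registers gets added in, and may respond to your controls too. In gel shifts, DNA lost to precipitation can pass for specifically bound DNA, and a ligand can reverse either.

S9.6 also binds double-stranded RNA, which can survive the kit's RNase A. It is strongest in this mutant and drops with RNase HI overproduction, so even a convincing pair of references could be overrated.

Give two 300 ng aliquots of every batch about 2 units of RNase III each, adding RNase H to one. After three hours at 37°C, phenol/chloroform-extract, precipitate and spot equal amounts. The double digest should be nearly blank. Grade each batch by the difference between its two spots.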